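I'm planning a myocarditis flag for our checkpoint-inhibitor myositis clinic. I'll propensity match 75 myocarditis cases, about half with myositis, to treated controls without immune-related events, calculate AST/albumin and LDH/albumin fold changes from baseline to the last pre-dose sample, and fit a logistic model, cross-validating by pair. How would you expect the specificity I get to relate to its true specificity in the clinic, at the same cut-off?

Specificity depends only on people without myocarditis, so let's draw those two groups. In the study, they have no immune-related events. In the clinic, they have myositis. Injured skeletal muscle releases both AST and LDH, and inflammation can lower albumin, so both ratios can rise with a healthy heart.

Would fold changes cancel that? They remove stable differences between patients, but myositis develops after baseline. Propensity matching can't balance a condition absent from the controls, and cross-validation reuses the same selection. With half our cases having myositis, the model is partly rewarded for detecting muscle injury.

Could pre-dose sampling precede that injury? Sometimes, but we would need that to hold for most clinic patients. Enzymes often rise before symptoms, and active myositis can raise them severalfold, readily crossing a threshold set against unaffected controls.

We should therefore expect the study to overestimate clinic specificity at the same cut-off, probably substantially, with many myositis-only patients flagged. To find out by how much, we need controls with checkpoint-inhibitor myositis and myocarditis ruled out, sampled when the flag would be used. We should reset the cut-off there and check whether it adds anything to troponin I and ECG.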